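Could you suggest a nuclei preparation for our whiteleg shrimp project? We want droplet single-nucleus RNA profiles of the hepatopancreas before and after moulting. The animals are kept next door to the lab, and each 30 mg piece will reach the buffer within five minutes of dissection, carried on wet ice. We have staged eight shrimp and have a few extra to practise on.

Most people would start with standard Tween-salt-Tris buffer, and so should you. That buffer causes trouble when hepatopancreas has been frozen, because thawing frees the nuclei and leaves them exposed to detergent. Your tissue comes straight from the animal, so there is no thaw to open the cells, and the detergent has its usual job to do.

Mince each piece on ice for five minutes in 1 mL of salt-Tris buffer containing 0.03% Tween-20. Pass the suspension through 40 µm and then 20 µm strainers to protect the chip from debris. Dilute with detergent-free wash containing RNase inhibitor, spin at 500 g for five minutes at 4°C, and resuspend in wash for counting.

Set the timing on one of your extra animals by staining a drop of the preparation. You want separate nuclei with smooth edges. If many remain inside cells, extend mincing towards ten minutes, and if they bleb, shorten it. Then keep that timing for both moult stages.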